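Take NMR peak areas from fecal extracts at face value, and you may report a metabolic difference that doesn't exist. Sharp peaks can sit on a broad, variable hump, probably from leftover macromolecules, and integration counts both. Any measurement that totals a spectral window collects whatever else the sample puts there. Keep that in mind for this scheduling problem.

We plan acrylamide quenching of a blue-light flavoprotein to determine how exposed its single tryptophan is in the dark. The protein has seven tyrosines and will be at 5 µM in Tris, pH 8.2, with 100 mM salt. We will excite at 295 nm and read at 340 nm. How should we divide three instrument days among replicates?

Our window also totals everything, and repetition only makes a biased total more precise. The tryptophan corresponds to the metabolite peak, and the hump may be tyrosinate. Protein tyrosines can ionize near pH 8, absorb at 295 nm and emit at 340-345 nm. The quenching slope would then average the emitters, erring either way, even if the plot is straight. And whereas an extract can be filtered, these residues belong to the chain.

So give day one to a tryptophan-free variant, matched in concentration, pH and settings. If its emission is negligible, spend the other two on replicates. If it emits, postpone them until you have incorporated 7-azatryptophan at the site. Check that the labelled protein still works, then replicate with excitation at 310 nm and detection near 380 nm.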